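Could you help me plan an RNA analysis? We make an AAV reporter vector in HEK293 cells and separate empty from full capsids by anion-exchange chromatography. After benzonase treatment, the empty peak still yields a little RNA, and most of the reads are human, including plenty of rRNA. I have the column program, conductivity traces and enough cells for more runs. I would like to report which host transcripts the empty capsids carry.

The usual approach is to count everything that survives benzonase as cargo, but cellular complexes may elute with capsids and shield RNA too. Because empty shells hold so little, that background could supply most of your reads. You need to see what the same fraction contains without capsids.

1. Grow equal numbers of producing cells and mock cells transfected without the capsid gene, ideally in three independent preparations.
2. Run both through the same program on a clean column. Collect the mock at each capsid peak's elution position, even if its trace is flat. This matters most, and neither buffer nor total cellular RNA can replace it.
3. Dialyze, digest, extract and sequence every fraction identically, recording RNA yields.
4. Compare each peak with its mock in edgeR. Enrichment is roughly capsid counts per million (CPM) divided by mock CPM. Start by requiring CPM above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean capsid log2 CPM above 0.5. Tighten these if mock replicates give hits against each other.
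5. Measure candidates and rRNA by RT-qPCR on equal fraction volumes, since equal read proportions can hide unequal amounts.
6. Sequence total RNA from both cultures to see whether abundance or induction explains apparent selectivity.
7. Inspect both fractions for cellular complexes by electron microscopy, and score at least 100 capsids per preparation as full, empty or indeterminate. Repurify the empty peak. A sharp drop in RNA per unit of capsid protein suggests carryover.
8. Open the shells and test whether candidates become nuclease-sensitive. Treat the mock likewise, because disruption can also expose RNA in cellular complexes.

Report unenriched transcripts as indistinguishable from background, which leaves nonselective capture possible. The evidence for this background is narrow and comes from gradients, so let your mock establish its size on your column.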